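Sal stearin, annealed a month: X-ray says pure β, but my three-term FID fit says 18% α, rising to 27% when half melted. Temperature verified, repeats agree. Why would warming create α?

It almost certainly doesn't. α should not survive a month's annealing, let alone a temperature that melts half the β. Trust the X-ray.

My first suspect is the crystal line shape. One fixed function describes β poorly, so the α term absorbs the mismatch, quite reproducibly. An α time constant of 8 to 10 µs is a warning sign. Non-exponential liquid decay from field inhomogeneity, and mobile crystal surfaces, can add error during melting.

Fit a fully melted sample, where any "α" is an artefact, and use that decay as your liquid shape. Refit your data with just that and a free Abragam term, exp[−½(t/T)²]·sin(At)/(At). The second moment, 1/T² + A²/3, should be about 0.015 µs⁻² for β/β′ against 0.007 for α. Also check whether the percentage is of solids only, since a shrinking denominator could explain the rise.

For fractions, record 100 µs of FID followed by a CPMG train, and fit only amplitudes, by non-negative least squares, over these ranges:

- α: Gaussians, exp[−½(t/T)²], with T restricted to 11 to 13 µs.
- β/β′ combined: Abragam terms with A from 0.145 to 0.190 rad/µs, plus exponentials from 17 to 45 µs. Optimise 1/T on your annealed sample (about 0.060 to 0.067 µs⁻¹), then fix it.
- Semisolid, reported separately: exponentials from 50 µs to 2 ms.
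- Liquid: exponentials from 2 ms to 1.2 s.

These windows are for cocoa butter and may need adjusting. The fractions are semi-quantitative, and a few percent of false α can remain. X-ray at the half-melted temperature would settle the matter, with α showing near 4.15 Å.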